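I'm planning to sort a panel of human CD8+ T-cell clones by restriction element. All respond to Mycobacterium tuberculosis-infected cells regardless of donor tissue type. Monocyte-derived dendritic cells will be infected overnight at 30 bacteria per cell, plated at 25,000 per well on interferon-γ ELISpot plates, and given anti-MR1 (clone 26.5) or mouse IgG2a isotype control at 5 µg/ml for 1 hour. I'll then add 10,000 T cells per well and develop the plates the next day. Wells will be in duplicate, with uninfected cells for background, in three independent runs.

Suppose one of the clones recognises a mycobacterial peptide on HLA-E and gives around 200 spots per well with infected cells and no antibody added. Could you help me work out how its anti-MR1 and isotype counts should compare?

I'll start with what the antibody touches. Clone 26.5 binds MR1 and obstructs its recognition, whereas this T cell sees peptide on HLA-E. Both molecules vary little between people, which explains the donor independence, but covering MR1 should leave HLA-E loading and recognition intact.

If I ended up misassigning this clone despite clean backgrounds and a normal isotype response, what could have happened? The anti-MR1 preparation might suppress responses through something the isotype lacks, such as azide. It would have to remove roughly half the spots to resemble convincing blockade, which is unlikely for a culture-grade antibody at 5 µg/ml. Ordinary Fc receptor effects are largely covered by the matched IgG2a.

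The other step those controls can't see is whether the antibody blocked anything. An inactive vial would make every clone look independent of MR1. That wouldn't alter this clone's counts, but it would misclassify MR1-restricted clones elsewhere in the panel. The dose and preincubation are reasonable, so I think failure is unlikely, and a known MR1-restricted clone run alongside would reveal it.

I therefore expect about 200 spots per well with anti-MR1 and about 200 with the isotype, giving a ratio near one, with uninfected wells near background. Differences of roughly 10–20%, without a consistent direction across runs, would be ordinary scatter. I'd record the clone as not blocked by anti-MR1. Assigning an unknown clone to HLA-E would then take positive evidence, such as loss of recognition when the targets lack HLA-E.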